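A low count inside a compartment can mean that things leave it quickly, however well it was supplied.

In macrophage survival assays, gentamicin kills bacteria outside the cells, and those inside are counted. An isolate that frequently exits alive dies in the antibiotic, so the macrophages appear to have cleared it efficiently.

Similarly, a tagged protein directed into plant peroxisomes may barely register in the purified organelles, although its RNA cargo accumulates there. Import seems to have failed, when possibly the protein is being degraded or exported after doing its job.

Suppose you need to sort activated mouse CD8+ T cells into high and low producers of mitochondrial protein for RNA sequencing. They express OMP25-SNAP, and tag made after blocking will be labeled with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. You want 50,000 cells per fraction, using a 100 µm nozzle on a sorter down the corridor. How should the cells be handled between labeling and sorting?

The gates will assign a production rate from whatever each cell still holds. Labeled protein, like the bacteria or the imported protein, can disappear before it is counted, in this case through autophagy. Your supposed low producers could then yield the expression profile of fast degraders. There are no escapees to plate or cargo to assay, so the remedy lies in timing.

Nearly every cell labels at first, but a subset fades within 30 minutes to two hours at 37°C, which makes the standard warm washout unsuitable.

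1. Wash two or three times in cold buffer, spinning for five minutes at 4°C.
2. Check that signal clearly exceeds tag-negative and freshly blocked controls. Add washes if it does not.
3. Carry the cells on ice and sort immediately, keeping them cold.
4. Chase spare aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Attribute drug-sensitive dimming to clearance.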